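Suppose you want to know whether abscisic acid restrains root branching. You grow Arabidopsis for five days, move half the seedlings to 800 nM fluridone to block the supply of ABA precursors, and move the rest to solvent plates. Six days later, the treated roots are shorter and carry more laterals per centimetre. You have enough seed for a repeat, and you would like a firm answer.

Mark every root tip at transfer, photograph daily, and count emerged laterals above and below the mark separately on day three or four. Report counts and lengths, comparing each zone with its counterpart on solvent.

You do this because fluridone pushes the zones in opposite directions. The root that already existed makes more laterals, apparently because auxin rises temporarily during the first day. Root grown afterwards makes far fewer. By day six, you are looking at early auxin excess mixed with later carotenoid deficiency, though you should confirm that timing on your plates.

Now, some of you will say that density rose only because the roots were short. How would you check? If you count total laterals, the gain and loss can cancel. If you count only new growth, you throw away the gain. But extra laterals above the mark are real organs, and no denominator can produce them.

Before crediting ABA, add it back and put ABA mutants on fluridone. Expect the mutants to respond like wild type, which argues against ABA depletion being the main cause.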